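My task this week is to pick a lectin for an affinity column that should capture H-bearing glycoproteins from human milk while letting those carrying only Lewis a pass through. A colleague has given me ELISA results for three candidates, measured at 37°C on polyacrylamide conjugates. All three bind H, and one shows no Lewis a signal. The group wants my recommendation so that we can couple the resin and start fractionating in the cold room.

The natural first move is to choose the lectin with the blank Lewis a wells. But the whole separation would then rest on a negative from one carrier at one temperature. Milk proteins present sugars differently, and weak binding may appear in the cold, so the column could retain what we want to pass.

Before recommending anything, I will obtain H and Lewis a on both human serum albumin and polyacrylamide, with precursor chains where available. I will coat at about 10 µg/ml and titrate each lectin at 4°C and 37°C, subtracting the matching sugar-free carrier. I will verify coating, though that shows only presence. Phenotyped secretor and Lewis-positive nonsecretor saliva will provide a natural cross-check, albeit with mixed glycans. Hits get a competition test, starting near 400 µg/ml soluble conjugate, beside a non-binding control.

Reproducible, specific Lewis a binding on either carrier counts against a candidate. Clean plates with contradictory saliva leave it unresolved. Little is known about how frequently carriers conceal ligands, but finding out here costs less than wasted resin and milk.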